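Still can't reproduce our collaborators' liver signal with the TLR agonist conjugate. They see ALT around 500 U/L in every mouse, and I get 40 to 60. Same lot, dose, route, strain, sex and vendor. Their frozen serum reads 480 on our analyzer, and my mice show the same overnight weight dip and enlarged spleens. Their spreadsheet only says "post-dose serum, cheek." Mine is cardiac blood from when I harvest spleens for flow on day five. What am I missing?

Timing, most likely. TLR-driven ALT rises usually peak within a day and can be gone by day five. Their cheek sample suggests an early survival bleed, while your checks show that the analyzer agrees and the conjugate is active.

1. Ask exactly how many hours after which dose they bled.
2. Dose five mice alongside vehicle controls, with small bleeds at 6 and 24 hours, then your usual harvest. Add 48 hours if blood limits allow.
3. Take paired cheek and cardiac samples at harvest to check collection effects, though these rarely explain a tenfold ALT difference.

If early ALT stays flat, compare formulation handling, injection speed and fasting, then swap prepared dosing solutions. Fix some liver at 24 hours in that repeat, since lesions can also resolve quickly.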